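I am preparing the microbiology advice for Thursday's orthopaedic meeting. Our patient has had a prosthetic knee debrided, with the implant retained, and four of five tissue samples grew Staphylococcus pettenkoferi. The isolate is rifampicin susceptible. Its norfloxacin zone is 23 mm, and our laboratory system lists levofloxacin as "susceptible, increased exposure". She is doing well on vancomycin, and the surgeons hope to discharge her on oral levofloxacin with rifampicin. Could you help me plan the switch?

A quick approval could send her home with rifampicin as her only active drug, which readily selects rifampicin resistance. The levofloxacin entry appears to be inferred from a norfloxacin zone of at least 17 mm. Yet S. pettenkoferi typically measures around 36 mm, and resistant isolates can give a zone just like hers. The switch should wait for a measured levofloxacin minimum inhibitory concentration (MIC).

1. Verify the species identification and the source of the entry. If it was inferred, change it to pending and tell the surgeons today. Acceptable quality control offers no reassurance about how well a cutoff fits a species.
2. Request broth microdilution while she stays on effective treatment. This is the step that decides the matter. I would request it for any passing zone below about 30 mm in this species. In bone infection it is worth considering at any size, even after a failed screen, since resistance can affect norfloxacin alone.
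3. Apply the EUCAST version 15 limits. An MIC exceeding 1 mg/L means resistant. One above 0.001 and no higher than 1 mg/L means "susceptible, increased exposure".
4. Should the MIC show resistance, confirm it by gradient strip, with gyrA and parC sequencing as optional support. Confirmed resistance replaces the screening result.
5. Advise the meeting accordingly. An MIC in the increased-exposure range supports high-dose levofloxacin with rifampicin, subject to the usual clinical checks. Resistance calls for another partner with demonstrated activity. If nobody can test the isolate, report "not determined", explain why, and avoid relying on levofloxacin.

Her isolate may still prove treatable with this combination. The evidence for the problem is limited, and 30 mm is only an unvalidated working figure. Your laboratory can assess it later by plotting zones against MICs for stored S. pettenkoferi, one per patient, and setting the trigger near the bottom of the main cluster of large zones. The local miss rate is the number of resistant isolates that passed divided by the total number that were resistant.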